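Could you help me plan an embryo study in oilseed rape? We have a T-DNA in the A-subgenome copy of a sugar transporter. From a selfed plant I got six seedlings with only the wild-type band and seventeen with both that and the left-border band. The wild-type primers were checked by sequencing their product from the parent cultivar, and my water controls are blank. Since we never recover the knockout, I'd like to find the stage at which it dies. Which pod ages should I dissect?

Hold off on dissecting, because the knockouts may be alive among your seventeen. When both A copies are interrupted, your primers have no short, perfectly matched template, and they may amplify the C-subgenome homeolog at the same size. In the parent cultivar the true target wins the competition, so neither that read nor the water control would warn you.

1. Align the A copy with its homeolog and any paralogs. Mark the distinguishing bases inside your amplicon. If there are none, move the primers to include some.

2. Sequence the "wild-type" band from the two-band seedlings themselves. This is the step that decides your project. Compare the reads with each copy and with the genomic part of your border product. An A-copy match supports hemizygosity, whereas consistent C-copy bases mark a probable homozygote.

3. If any reads are off target, redesign with more 3' mismatches to the other copies, widening the interval if needed. Suspected homozygotes should lose the band while hemizygous siblings retain it. Keep one homozygote as a negative control.

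4. Confirm the key plants by selfing them and running the border PCR on about 16 unselected offspring each. A normal hemizygote has a 99% chance of giving at least one negative, and a homozygote gives none. Do not substitute marker resistance, which another insertion could supply.

5. If all the reads are on target, the shortage needs another explanation, since chance alone gives (2/3)^17, about 0.1%. Suspect an abnormal insertion, and try amplifying the right junction too. Failure there would fit a deletion or rearrangement, although the evidence for that link is thin. Stop assuming Mendelian ratios for this line, and obtain an independent insertion before blaming the transporter.

If you find healthy homozygotes, the premise of the embryo study is gone, and you can phenotype those plants directly.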